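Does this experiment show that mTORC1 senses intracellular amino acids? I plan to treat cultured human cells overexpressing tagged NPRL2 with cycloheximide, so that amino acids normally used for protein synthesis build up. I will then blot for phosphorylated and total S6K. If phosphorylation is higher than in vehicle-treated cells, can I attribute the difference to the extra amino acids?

A blot like that comes from cells in which two things have changed together. Translation has stopped consuming amino acids, and it has stopped replacing every short-lived protein, including inhibitors of mTORC1. Your vehicle control cannot separate these effects.

NPRL2 is itself part of the inhibitor GATOR1. In cells like yours, cycloheximide can clearly lower the tagged protein in about half an hour and eliminate it within a few hours. S6K phosphorylation can rise meanwhile, although evidence for that correlation is thin and it isn't established that the loss causes the rise.

The first thing to try is supplying amino acids directly, without the drug. As a starting point, starve two sets of cultures of amino acids for 50 minutes. Restore amino acids to one set for 10 minutes and keep the other starved. Divide phospho-T389 S6K by total S6K and compare the sets. An increase shows recovery from starvation, rather than a rise above fed levels.

Base your sensing claim on that comparison, and report any cycloheximide result as a response to translation inhibition.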